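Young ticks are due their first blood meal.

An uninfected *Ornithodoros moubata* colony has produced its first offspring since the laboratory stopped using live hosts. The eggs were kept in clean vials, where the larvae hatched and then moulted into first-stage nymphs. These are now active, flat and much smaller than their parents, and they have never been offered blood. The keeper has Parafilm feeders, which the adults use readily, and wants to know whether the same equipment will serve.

Use the membrane feeders. A first meal calls for a different approach when larvae need blood to develop but cannot readily attach to a membrane. That happens in *O. tholozani*, whose larvae are therefore immersed in blood overnight. Here the larvae have already moulted without feeding, as is normal for *O. moubata*. The ticks awaiting a meal are nymphs, so there is no reason to immerse them.

Follow an ordinary membrane routine, keeping any settings already established for your colony.

1. Obtain heparinized bovine blood collected within the past week and confirmed free of *Borrelia* by PCR.
2. Stretch Parafilm thinly across the feeder and check that it is secure.
3. If you use a scent coating, extract lipids from acaricide-free dog hair in 2:1 chloroform and methanol under a fume hood. Spread the extract on the surface facing the ticks and wait until all solvent has gone. Keep to one hair source between sessions.
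4. Add 1.5 mL of blood and warm it to 37°C. Make sure that it touches the film without trapped air.
5. Put five nymphs on the membrane, keeping other stages in separate chambers, and close the chamber against escapes.
6. Allow an hour for feeding. If these small nymphs are slow to start, perforate the film with a 23-gauge needle so that they can contact the blood.
7. Transfer engorged ticks to ventilated tubes and return them to the colony's usual dark, humid incubator. Keep unfed ticks for a later session.
8. Count engorged and dead ticks out of all those offered blood, and later count moults out of those that engorged.

These volumes and times are starting points and may not be optimal for this species. Check the first few chambers before feeding the whole batch. If uptake is poor, examine the blood temperature, its freshness and the thickness of the film.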